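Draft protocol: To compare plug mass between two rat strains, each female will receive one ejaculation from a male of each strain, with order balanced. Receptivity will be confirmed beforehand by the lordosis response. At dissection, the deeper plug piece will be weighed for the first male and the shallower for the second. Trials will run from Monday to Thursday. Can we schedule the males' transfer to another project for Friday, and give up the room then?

Comments: Unreceptive females are the usual threat to such a timetable, but your screening deals with them.

Finishing on Friday assumes that a jointly formed object will divide itself according to who made it. Secretions laid against each other can harden as one, however, and then fracture within either contribution. Getting two pieces from two donors does not establish one piece per donor.

In bank voles, the deeper piece can hold material from both males, and the shallower only a fraction of the second male's. Whether rats do the same needs checking. If so, you would undervalue second males and overvalue what first males leave behind, blurring the strain comparison. By Friday you would also have given away the animals needed to repair it. Keep the males and the room, and revise as follows.

1. Record the position and mass of every piece, and the total.
2. Treat both individual masses as missing whenever mixing is suspected, including clean splits. Report how many cases are excluded.
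3. Rest the males for at least a week, then mate each with a separate unmated female. Compare strains using these whole plugs.
4. If you also want to test for mixing in rats, allow at least 40 days beforehand to feed one male per pair a diet with half its lysine carbon-13 labelled, and his rival a matched unlabelled diet. Analyse both halves of each piece by mass spectrometry.
5. Book the transfer for after the last single mating.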